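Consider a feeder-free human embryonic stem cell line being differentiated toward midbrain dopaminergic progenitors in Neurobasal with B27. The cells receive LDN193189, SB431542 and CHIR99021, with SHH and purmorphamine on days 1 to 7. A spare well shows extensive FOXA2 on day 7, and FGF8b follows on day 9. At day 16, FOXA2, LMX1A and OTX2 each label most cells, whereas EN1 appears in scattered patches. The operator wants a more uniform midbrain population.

The usual response is to regard ventral patterning as finished and adjust only CHIR or FGF8, but this overlooks early Hedgehog withdrawal as a cause of low EN1. FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete. Continued purmorphamine can markedly enlarge the EN1-positive fraction without moving those three percentages, so its duration must be set by EN1 co-expression.

Work from the following schedule.

1. On day 0, add 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR. Titrate CHIR until OTX2 transcripts dip modestly without GBX2 induction. Remove SB431542 on day 5.
2. From day 1 until patterning ends, supply 2 µM purmorphamine and 100 ng/mL SHH. A day 0 start can lower LMX1A or make batches more variable.
3. Add 100 ng/mL FGF8b from day 9 and raise CHIR to 7 µM from day 11, maintaining both to the end.
4. Harvest on day 16 if possible, since the EN1 fraction is still rising after day 13.

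The decisive step is to compare day 7 withdrawal of purmorphamine with continuous exposure in at least three differentiations. Keep everything else identical, including SHH and harvest day. Divide the number of EN1/LMX1A double-positive cells by the total number of nuclei, and select the schedule that consistently scores highest while preserving FOXA2 and OTX2. Use staining, because extra transcript need not mean extra positive cells.

Afterward, optimize harvest day and the CHIR boost separately. Exclude anterior hindbrain, which also expresses EN1, by confirming OTX2 co-expression and low GBX2 and KROX20. Finally, check that matured TH-positive neurons retain EN1 and FOXA2.

Local testing matters because the evidence is narrow and the mechanism untested. The gain may differ without SHH, FGF8 or the CHIR boost, and may be small where an early WNT boost already gives high EN1.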